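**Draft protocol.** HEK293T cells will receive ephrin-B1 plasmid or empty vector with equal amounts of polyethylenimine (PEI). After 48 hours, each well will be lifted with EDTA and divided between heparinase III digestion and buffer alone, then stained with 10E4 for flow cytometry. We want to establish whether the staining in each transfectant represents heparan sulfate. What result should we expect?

**Comments.** A reagent common to all wells affects the measured molecule, which can mislead if one group resists it. PEI depletes surface heparan sulfate, and ephrin-B1 probably limits that depletion, so its wells may look brighter without any gain in resting levels.

That mistake requires a comparison between plasmids. Your question is answered within each well, whose two halves share the same plasmid and PEI history. Protection could change their starting brightness, but cannot change whether the stained material is digestible. Proceed as drafted:

1. Divide each suspension evenly.
2. Incubate the enzyme and buffer halves together, then stain identically.
3. Expect digestion to bring specific staining close to background in both transfectants.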